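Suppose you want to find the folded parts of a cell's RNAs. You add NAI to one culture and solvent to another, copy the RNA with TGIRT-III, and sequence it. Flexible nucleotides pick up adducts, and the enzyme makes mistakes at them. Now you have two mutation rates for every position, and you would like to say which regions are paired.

Which base will respond most? From other SHAPE protocols, you would guess adenine. With this reagent and enzyme, provisionally bet on it coming last. Put everything on one scale, and you may call a perfectly open run of adenines a helix.

Perhaps adenine is modified less, or perhaps the enzyme seldom turns its adducts into mutations. Your rates cannot tell you which. The evidence is slim, too, so don't carry this expectation over to other protocols, and do check it.

Take positions with at least 1,000 reads in each library. Subtract control from treated, average by base before normalizing, and see whether replicates agree. Then go to ribosomal RNA, where you know the answer. Are exposed, unpaired adenines quieter than other exposed, unpaired bases? Then suspect your assay.

If adenine still tells paired from unpaired, try giving each base its own scale. If it can't, fold without adenine constraints. Keep only what brings you closer to the known structure. And whenever you compare regions, do it again with the adenines left out.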